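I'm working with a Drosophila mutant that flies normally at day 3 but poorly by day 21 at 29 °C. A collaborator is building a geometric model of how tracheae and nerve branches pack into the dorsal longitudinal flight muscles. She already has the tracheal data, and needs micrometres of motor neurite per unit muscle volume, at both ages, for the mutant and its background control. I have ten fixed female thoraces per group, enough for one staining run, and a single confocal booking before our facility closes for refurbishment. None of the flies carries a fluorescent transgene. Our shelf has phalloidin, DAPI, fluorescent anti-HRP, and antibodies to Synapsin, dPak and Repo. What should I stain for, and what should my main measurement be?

Your collaborator needs a length divided by a volume, so the staining has to show continuous nerve branches and the muscle they occupy. With one run and one booking, each extra channel has to justify its imaging time.

The familiar way of scoring a fly neuromuscular junction, by counting boutons, comes from larval muscles with compact terminals lying on the surface. Adult flight muscles are thick, with fine branches running into the fibres, and a count would not give her micrometres anyway. Synapsin marks vesicle clusters and would leave gaps along the branches, while dPak marks postsynaptic sites and Repo marks glial nuclei. Anti-HRP outlines the neuronal membrane itself and needs no transgene.

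It does label neurons generally, but branches within these fibres should be motor, so that matters little if you exclude passing nerve trunks. Tracheae can autofluoresce, though mostly at shorter wavelengths and as hollow tubes that you should be able to distinguish. Nothing you describe suggests that the mutant lacks the sugar epitope that anti-HRP recognises, and tracing length tolerates moderate differences in brightness.

The thickness matters more, because fading with depth could pass for sparse innervation. Bisecting the thoraces and imaging a consistent depth should handle that. Muscle shrinkage by day 21 could also raise the density without any nerve growth, but that would be a real change in packing, which is what she is modelling.

I would stain hemithoraces with anti-HRP and phalloidin, take matched confocal stacks from the same identified fibre, and measure three-dimensional traced neurite length divided by the phalloidin-defined muscle volume in each stack. Fill the gaps between myofibrils when outlining that volume, and report one value per fly alongside its length and volume. As your one check, confirm on the first specimens that fine branches remain traceable at the bottom of the stack, then fix that depth for all groups. I am confident this is the right stain and measurement, although the flight defect may turn out to leave neurite density unchanged.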